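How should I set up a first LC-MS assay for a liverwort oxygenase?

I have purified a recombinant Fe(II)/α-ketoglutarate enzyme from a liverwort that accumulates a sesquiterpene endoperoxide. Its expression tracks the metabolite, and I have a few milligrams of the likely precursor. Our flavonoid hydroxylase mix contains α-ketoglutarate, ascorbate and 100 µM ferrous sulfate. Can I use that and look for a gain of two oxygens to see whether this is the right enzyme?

The usual mix supplies far more iron than the enzyme binds. Free Fe(II), kept reduced by ascorbate, can rearrange an endoperoxide into an isomer that shows the same two-oxygen gain.

Leave out the ferrous sulfate and rely on the metal retained by protein purified without chelators. Use 100 µM iron only in a parallel tube, quench both without acid, and compare retention times at +31.990 Da. Suspect any peak that replaces another when iron is added. Evidence from enzyme assays is thin, so let that pair of tubes decide.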